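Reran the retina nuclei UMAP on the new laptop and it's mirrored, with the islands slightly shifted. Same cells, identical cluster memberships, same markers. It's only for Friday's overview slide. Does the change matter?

No, it doesn't matter. UMAP orientation is arbitrary, and small shifts are normal with different hardware or package versions, even with the same seed. Your clusters and markers are unchanged, so either plot is fine for Friday.

To match earlier slides, multiply the mirrored axis by -1 or reuse the old coordinates.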